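A plate count is meant to tell you how many bacteria can still grow. Yet cells stressed by overproducing fatty acids may keep forming new colonies for days, probably because injury postpones their restart. Count the next morning, and the latecomers are recorded as dead.

Mouse marrow cultures invite a similar mistake. Granulocyte-monocyte progenitors yield few dendritic cells at the customary one-week harvest, but peak after the second week, probably because they must pass through intermediate stages. In both cases, a timetable suited to quick performers turns "not yet" into "never".

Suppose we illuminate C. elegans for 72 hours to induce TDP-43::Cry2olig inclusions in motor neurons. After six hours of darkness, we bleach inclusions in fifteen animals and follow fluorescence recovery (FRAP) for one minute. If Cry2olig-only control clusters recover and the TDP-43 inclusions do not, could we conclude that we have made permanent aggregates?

Here too, observation stops once the faster case has responded, when anything slower still looks inert. The control is the overnight colony, and the inclusion may be the one that needs days. FRAP cannot close the gap: with a six-hour half-life, only about 0.2% of the material leaves per minute. We could report immobility at six hours, but claiming permanence might stretch half a day into a lifetime.

These inclusions can be immobile at six hours yet dissolve at around twelve, with fluorescence eventually becoming mainly nuclear again. That timing is approximate and laboratories' results are mixed, so measure it in your strain. Count inclusions along 20 micrometers of neurite at lights-off and after 1, 6, 12, 16 and 24 hours, subtracting counts from age-matched unilluminated worms. Plates can be reread, but here each time needs a fresh cohort, because blue imaging light can reactivate Cry2olig. Then schedule assays that need inclusions while the count remains near its starting value.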